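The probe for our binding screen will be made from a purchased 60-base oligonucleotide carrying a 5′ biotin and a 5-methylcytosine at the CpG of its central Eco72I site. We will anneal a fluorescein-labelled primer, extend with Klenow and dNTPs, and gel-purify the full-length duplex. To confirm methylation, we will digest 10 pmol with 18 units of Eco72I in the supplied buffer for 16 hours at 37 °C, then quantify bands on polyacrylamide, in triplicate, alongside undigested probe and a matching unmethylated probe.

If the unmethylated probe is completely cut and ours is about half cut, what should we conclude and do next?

Half cutting would not show that half the probe lacks its methyl group. Klenow with ordinary dNTPs puts unmodified cytosine into the new strand, so even a perfect preparation is hemimethylated. The description of Eco72I as blocked by CpG methylation normally refers to sites methylated on both strands. A single methyl group may only slow cleavage, and a 16-hour incubation could then cut a substantial share of a completely uniform probe. The hemimethylation is certain from the design, whereas the enzyme's exact response to it is not.

The other explanations fit less well. Complete cutting of the matched control argues against weak enzyme, an unsuitable buffer or interference from the end labels. Incomplete extension should have been removed by gel purification, and leftover template would be invisible in the fluorescein channel. A half-unmethylated oligonucleotide is also unlikely, since the modified base is installed directly during synthesis, with no methyltransferase reaction to stop halfway. Agreement among triplicates would not distinguish a mixture from slow cleavage, and shortening the digest until the probe looked protected would leave its structure unchanged.

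That structure is the greater risk to the screen. Proteins that recognise symmetrically methylated CpG may bind this probe weakly, those that prefer hemimethylated DNA may be favoured, and those normally excluded by methylation may still bind.

The result should therefore be read as probable partial protection of a hemimethylated site, with no grounds yet for blaming the supplier. Assuming the screen is meant to represent a fully methylated site, replace the extension step by annealing a purchased, fluorescein-labelled complementary strand carrying 5-methylcytosine at the same CpG. Purify that duplex and repeat the same digest beside the existing two probes. Near-complete protection of the new duplex, with partial and complete cutting of the others, would support this reading and clear it for screening.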